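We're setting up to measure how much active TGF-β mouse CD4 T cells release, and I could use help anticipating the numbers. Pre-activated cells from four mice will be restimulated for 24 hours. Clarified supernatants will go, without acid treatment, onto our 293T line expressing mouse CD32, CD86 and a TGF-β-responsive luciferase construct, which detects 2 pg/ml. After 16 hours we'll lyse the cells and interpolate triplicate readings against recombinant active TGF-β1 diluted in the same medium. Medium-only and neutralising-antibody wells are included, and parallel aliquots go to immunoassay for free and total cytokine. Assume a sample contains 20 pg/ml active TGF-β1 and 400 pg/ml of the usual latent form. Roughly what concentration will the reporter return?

Let's follow the two forms of the molecule into the well. An active TGF-β1 dimer can bind receptors straight away. Smads are phosphorylated within the hour, and luciferase accumulates over the following hours. Some ligand is internalised or sticks to plastic, but the recombinant standard experiences much the same losses in the same medium. At 20 pg/ml, we are tenfold above the detection limit.

A latent dimer arrives enclosed in its latency-associated peptide, unable to bind the receptor. Could 16 hours with our reporters free it? We have twenty times more latent than active material, so 5% activation would double the reading, whereas 1% would add at most about 4 pg/ml.

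So we ask what would open it. It meets no acid or excessive heat, and the T cells have been removed. Efficient activation generally needs integrin αvβ6 or αvβ8, or suitable proteases, and 293T cells are poor activators unless given that machinery. CD32 binds antibody Fc regions and CD86 binds CD28 and CTLA-4, so neither supplies it. We therefore expect nearly all the latent material to stay latent, with conversion well short of 5%. The neutralising antibody would not reveal such conversion, since it also blocks newly freed cytokine, but the free-cytokine immunoassay gives us an independent comparison.

We should expect the reporter to return roughly 20 pg/ml, after correcting for any dilution. The free immunoassay should agree if it is sensitive enough, and the total assay should give about 420 pg/ml.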